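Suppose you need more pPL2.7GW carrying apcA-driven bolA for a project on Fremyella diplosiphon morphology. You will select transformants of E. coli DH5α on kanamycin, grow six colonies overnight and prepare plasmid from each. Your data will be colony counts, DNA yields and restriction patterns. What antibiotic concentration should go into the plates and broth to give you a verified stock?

Start from what produces a useful colony. A cell has to take up the plasmid, express resistance and keep dividing while its untransformed neighbours are suppressed. DNA yield then depends on its descendants staying intact and retaining the plasmid. The dose must therefore be high enough to stop plasmid-free cells and low enough for carriers to thrive.

With this construct, the upper bound becomes a problem in F. diplosiphon. Ordinary doses lyse those cultures, sometimes after a few passages, so SF33 carrying it is grown in liquid at 3.5 µg/ml and ΔrcaE at 6 µg/ml.

The cells being grown here, however, are DH5α, in which the same plasmid is cloned successfully at 50 µg/ml. The standard dose satisfies both bounds, and the DNA's eventual destination affects neither. Cutting the concentration would only risk letting untransformed cells into your counts and preparations.

Plate on LB agar with 50 µg/ml kanamycin, grow the six colonies in broth at the same concentration, and keep a preparation that gives the expected digest.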